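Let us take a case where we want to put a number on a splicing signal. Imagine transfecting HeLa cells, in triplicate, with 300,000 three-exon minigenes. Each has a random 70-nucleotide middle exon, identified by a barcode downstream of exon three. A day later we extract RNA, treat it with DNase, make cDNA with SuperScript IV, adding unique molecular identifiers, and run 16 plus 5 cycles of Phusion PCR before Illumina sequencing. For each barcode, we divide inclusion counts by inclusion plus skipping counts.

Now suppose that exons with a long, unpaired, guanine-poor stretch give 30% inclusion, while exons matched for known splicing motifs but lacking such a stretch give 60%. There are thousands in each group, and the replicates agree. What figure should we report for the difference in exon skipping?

Each transcript carries a barcode that identifies its minigene, whether or not the middle exon was retained. Reverse transcription gives each copied molecule a unique molecular identifier, and after PCR we count those identifiers. A molecule that amplifies somewhat poorly still counts once, provided that we sequence it. Our ratio therefore measures the share of spliced transcripts that contain the exon.

Only included transcripts contain the test sequence, so we might wonder whether the enzymes copy it badly and make inclusion look low. We can work out how large that bias would have to be. Inclusion of 60% corresponds to odds of 1.5, and inclusion of 30% to odds of about 0.43. To produce this gap, we would have to lose about 70% of the included molecules carrying the stretch, over and above any loss in the comparison group.

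Nothing here suggests such a loss. Reverse transcriptases are mainly hindered by very stable hairpins and guanine-rich quadruplexes, whereas unpaired, guanine-poor RNA is an easy template. SuperScript IV is processive, and 70 nucleotides is a short distance for it. Modest differences in efficiency over 21 PCR cycles are largely removed by counting identifiers. Any advantage of the shorter, skipped product applies to both groups, because all the exons have the same length. We can therefore take the measured difference at face value.

Skipping is 100% minus inclusion, which gives 70% for exons with the stretch and 40% for the matched exons. With thousands of exons per group and concordant replicates, sampling error will be small. We report that the stretch is associated with 30 percentage points more skipping in this reporter, 70% against 40%, or 1.75 times as much.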